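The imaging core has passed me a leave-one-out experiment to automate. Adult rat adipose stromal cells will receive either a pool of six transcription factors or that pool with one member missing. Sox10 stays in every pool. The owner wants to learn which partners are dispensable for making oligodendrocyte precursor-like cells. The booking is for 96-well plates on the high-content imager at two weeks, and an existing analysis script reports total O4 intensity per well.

This script could make an essential partner look dispensable. Sox10 by itself drives O4 expression and proliferation, so a well could stay bright after losing a factor needed for conversion. The booking must move too, since even a working pool produces its first converted cells only at three to four weeks.

The channel I want is myelin-associated glycoprotein (MAG). Although usually a later marker, it comes on early here, and the stromal cells start without it. They already contain some MBP and MOG, along with CNPase and O1, so those are poor substitutes.

First, I will add Sox10-only and empty-vector wells to every plate. Any marker widespread in either is disqualified from ranking. All wells get serum-free medium with EGF, bFGF and PDGF-AA, with transgenes kept on.

Next, I will book duplicate plates for weeks four and six. Each gets ten minutes in 4% paraformaldehyde, then MAG and nuclear stains, with permeabilization if the antibody needs it. Separate unpermeabilized wells can supply supporting O4 images.

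Then I will rewrite the script to tile entire wells, because a few fields could miss rare colonies. It will accept only cells with MAG above the empty-vector threshold, a small body and branched processes. I will check its calls by eye.

The score is 100 × accepted cells / intact nuclei. A fall from the full pool toward Sox10 alone suggests that the omitted partner matters. I will also export colony numbers and Sox10-positive fractions, since growth differences affect the score.

Finally, the reduced pool needs checks for endogenous Olig2 using untranslated-region primers, connexins 29 and 47, and wrapping of multiple axons. It also needs two weeks of transgene withdrawal, plus periaxin and myelin protein zero stains for Schwann cells. This scoring rests on qualitative comparisons from one laboratory, so I will verify it on our control wells first.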